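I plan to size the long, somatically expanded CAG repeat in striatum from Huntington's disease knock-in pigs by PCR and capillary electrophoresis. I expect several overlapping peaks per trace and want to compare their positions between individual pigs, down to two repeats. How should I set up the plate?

Most people would allot one well per pig, which hides variation between reactions. In R6/1 mouse striatum, local peaks shift between PCRs despite ample DNA, possibly because few templates amplify. Pigs could differ, so run six to eight independent PCRs from one expanded extract, sized and fitted identically. Keep single wells if peaks recur with scatter well below two repeats. Otherwise, report group means, or see whether at least three to five PCRs per pig suffice, giving each peak's mean, standard deviation and detection count. Devote your first plate to that one extract.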